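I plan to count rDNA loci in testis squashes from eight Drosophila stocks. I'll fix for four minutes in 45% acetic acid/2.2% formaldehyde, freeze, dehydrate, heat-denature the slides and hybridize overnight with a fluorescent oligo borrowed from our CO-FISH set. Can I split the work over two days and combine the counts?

Best answer: Harsh handling before detection raises the question of whether the method manufactures its own evidence. Collisions in a mass spectrometer, for instance, can make methyl-free molecules look methylated, probably by rearranging them. In CO-FISH, your fixative can produce signal without BrdU, probably because acid breaks let the exonuclease attack either strand. That matters because CO-FISH requires just one strand per chromatid to be exposed.

You, however, are heat-denaturing the slides, deliberately making both strands available. This is ordinary DNA FISH, for which the 45% fixative is suitable. Keep it, process some males from every stock each day, and combine the counts by stock.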